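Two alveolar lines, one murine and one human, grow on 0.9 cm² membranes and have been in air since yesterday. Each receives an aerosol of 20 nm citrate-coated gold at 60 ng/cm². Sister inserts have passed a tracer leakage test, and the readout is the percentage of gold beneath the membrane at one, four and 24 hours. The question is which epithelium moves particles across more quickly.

Start from where the gold lands, which is a film of fluid maintained by the cells. Each insert receives 60 × 0.9 = 54 ng. If the film and the settled aerosol together occupy V microlitres, the initial concentration is 54/V µg/mL, and the depth is 10 × V/0.9 µm. Doubling V therefore halves the concentration and doubles the distance to the cells. Neither dose matching nor leakage testing constrains V, which can vary severalfold between lines. An early basal percentage consequently reflects both film and epithelium.

To obtain V, aspirate unrinsed spare cultures with a micropipette at the moment of dosing, then add the measured aerosol volume. Below about 9 µL on these membranes, pipetting is unreliable, so quote a bound or measure the height confocally.

To locate any delay, analyse the film, recovered in two rinses, apart from cells and basal medium at every timepoint. A film effect predicts longer apical residence where V is larger, followed by catching up. That prediction still needs direct testing, so change V deliberately, repeat the leakage test and see whether the timing shifts.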